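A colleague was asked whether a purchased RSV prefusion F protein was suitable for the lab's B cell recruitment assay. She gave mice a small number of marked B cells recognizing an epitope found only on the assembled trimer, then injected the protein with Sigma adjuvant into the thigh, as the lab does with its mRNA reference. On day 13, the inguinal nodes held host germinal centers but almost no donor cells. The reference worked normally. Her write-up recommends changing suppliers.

The recommendation should wait until the protein has been tried intraperitoneally with a spleen readout. So far, the work shows only that this preparation recruited poorly from the thigh.

Soluble HIV Env apex trimer in Sigma adjuvant can appear inactive toward rare precursors when given intramuscularly, yet prime them at the same dose intraperitoneally. Loss of trimer structure is a possible but untested reason. Whether RSV F behaves similarly is unknown, and many protein formulations work in muscle, so both routes need a pilot. Host germinal centers cannot settle the matter, because host cells may be responding to other epitopes.

I suggest the following repeat.

1. Establish about ten donor cells per million B cells, checking spare recipients' spleens, and immunize the next day.
2. As a starting recipe, dilute 10 μg of protein in 100 μL of PBS, add 100 μL of Sigma adjuvant, and mix for no less than 25 minutes.
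3. Inject the whole dose into the lower right abdomen, using a 26–27G needle at about 30°.
4. Add an intraperitoneal positive control with about 100 precursors per million. Run the same protein dose intramuscularly as a route control, within approved volumes, alongside the usual mRNA reference.
5. Harvest on days 8 and 13, taking spleens from the abdominal groups and inguinal nodes from the thigh groups. Add day 42 if persistence matters.
6. Express donor cells as a percentage of germinal center B cells, verify binding with antigen and epitope-knockout probes, and measure epitope-specific serum IgG.

If the intraperitoneal mice respond, the protein can prime and the assay's route should change. If even the high-frequency control fails and specific IgG is absent, there is good reason to examine the material and contact the supplier.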